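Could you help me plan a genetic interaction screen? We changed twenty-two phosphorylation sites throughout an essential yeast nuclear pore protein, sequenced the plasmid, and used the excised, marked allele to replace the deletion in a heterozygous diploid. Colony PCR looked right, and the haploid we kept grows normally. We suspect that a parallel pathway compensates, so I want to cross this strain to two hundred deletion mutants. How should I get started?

Start by sequencing the entire gene from that haploid and from haploids of other independent transformants. During integration, the diploid's wild-type copy can erase substitutions without disturbing your colony PCR. The normal growth might reflect restored sites, and every cross would inherit them.

Screen only with a strain confirmed at all twenty-two positions. If sites repeatedly revert, supply the complete allele under its native promoter on a centromeric plasmid, recover deletion haploids carrying it, and verify it again. If those are viable, cross them alongside controls carrying wild type on that vector.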